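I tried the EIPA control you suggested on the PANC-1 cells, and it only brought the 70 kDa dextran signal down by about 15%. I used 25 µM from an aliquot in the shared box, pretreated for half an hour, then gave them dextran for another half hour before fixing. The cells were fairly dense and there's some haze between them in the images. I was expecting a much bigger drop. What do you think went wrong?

My best bet is that background is masking the inhibition, since the haze suggests leftover dextran, which EIPA cannot reduce. In order, I would suspect:

1. Extracellular dextran is inflating both measurements. Wash five times with ice-cold PBS before fixing in 4% formaldehyde. Check that the dextran is lysine-fixable, because other forms leak out after fixation.
2. The cells had little macropinocytosis to inhibit, as crowding can suppress it. Use them at 50 to 60% confluence after overnight serum starvation.
3. The EIPA was too weak. A dose of 25 µM is at the low end, and that aliquot's history is unknown. Make fresh stock, compare 25, 50 and 75 µM with matched DMSO, and keep it present during the dextran pulse, because inhibition is reversible.

You can test the first today by reanalysing your images. Subtract local background, apply one threshold throughout, and measure the area of bright puncta per cell. A larger drop implicates the haze, while few large puncta in the controls suggest low activity.

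For the repeat, use 1 mg/mL dextran, spun to remove aggregates, and include a coverslip labelled on ice to define background. If 75 µM still does little and the cells look healthy, try 1 to 2 µM cytochalasin D. Uptake that resists both drugs is unlikely to be macropinocytosis.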